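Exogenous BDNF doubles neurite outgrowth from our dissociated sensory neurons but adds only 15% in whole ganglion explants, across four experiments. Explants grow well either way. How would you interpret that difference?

My best guess is that the explants already have most of the trophic support they need. They retain satellite glia, Schwann cells and closely packed neurons that supply BDNF and other factors, and dissociation removes or dilutes that support. Good growth without added BDNF fits a baseline near its ceiling.

The most informative test is to grow explants with TrkB-Fc, at around 1 to 5 µg/mL, alongside a control Fc. Reduced outgrowth would implicate endogenous BDNF or NT-4, and rescue with excess BDNF would strengthen the case. No change would leave other factors in play, so also reduce any serum or NGF and see whether a larger BDNF response emerges.

The next possibility is that the assays measure different things. Only a subset of sensory neurons expresses TrkB, and their response can disappear in a halo dominated by other axons. In dissociated cultures, better survival of that subset can also look like increased growth. Count surviving neurons, and measure explant neurite density as well as length, ideally at 24 hours before the halo gets crowded.

Poor penetration is also plausible because BDNF is sticky. A larger response in desheathed or halved ganglia, or at a fivefold higher dose, would point that way.

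For now, I'd report a smaller added effect in explants, and check that the confidence interval across your four experiments excludes zero.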